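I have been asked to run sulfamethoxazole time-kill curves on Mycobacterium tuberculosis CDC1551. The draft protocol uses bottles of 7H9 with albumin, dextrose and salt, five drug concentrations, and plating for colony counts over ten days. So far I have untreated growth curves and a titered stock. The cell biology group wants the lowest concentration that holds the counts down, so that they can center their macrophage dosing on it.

Will my bottles represent a macrophage? CDC1551 has a truncated MetH, the B12-dependent methionine synthase, so it relies on MetE. Host cells appear to supply B12, which represses MetE. With neither enzyme working, folate should become stuck as methylfolate, making sulfonamides far more potent. My broth has no B12, so counting colonies will miss this just as an MIC plate would.

I need three sets of bottles: plain, with B12, and with B12 plus 1 mM L-methionine. I will repeat all three with MetH-intact H37Rv. To choose the doses, I will first measure MICs in those media, starting with 1 µM light-protected cyanocobalamin and raising it until the MIC settles. Plain MIC divided by B12 MIC should be large only for CDC1551.

Every set needs a drug-free bottle that grows, since B12 alone could flatten a curve through methionine starvation. Extra inhibition that survives added methionine argues against that explanation.

The evidence covers few strains, so I will ask for macrophage counts on both before anyone generalizes.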